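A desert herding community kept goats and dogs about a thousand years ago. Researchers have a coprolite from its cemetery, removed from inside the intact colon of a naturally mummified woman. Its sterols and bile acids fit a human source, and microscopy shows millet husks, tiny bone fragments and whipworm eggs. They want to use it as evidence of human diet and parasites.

**1. When would human lipids leave the producer in doubt?**

They leave doubt when a coprolite lies loose where dogs lived. Such a specimen may be canine despite its profile, so it needs a host DNA check.

**2. Does that doubt apply here?**

It does not, because this one came from inside the woman's colon. Neither the community's dogs nor the bone fragments change whose it is.

**3. How should the researchers proceed?**

They should accept it as human without host sequencing, identify the food remains, count the eggs and report both as her gut contents.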